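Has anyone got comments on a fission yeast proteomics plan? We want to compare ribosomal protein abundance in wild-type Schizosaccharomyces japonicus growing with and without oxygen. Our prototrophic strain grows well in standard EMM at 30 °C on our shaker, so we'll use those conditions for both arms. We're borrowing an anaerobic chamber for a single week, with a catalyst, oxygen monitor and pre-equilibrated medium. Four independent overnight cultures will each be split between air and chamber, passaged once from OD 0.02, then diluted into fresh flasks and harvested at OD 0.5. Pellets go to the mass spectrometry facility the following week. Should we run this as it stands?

Schizosaccharomyces japonicus can grow without oxygen, so the comparison is reasonable. The catalyst, monitor and equilibrated medium make residual oxygen a small concern, while the passage and second dilution should remove most protein inherited from aerobic growth. Ribosomal abundance will probably track any change in growth rate, but that is part of the response being measured.

The medium is less secure. EMM was designed for S. pombe growing in air, and prototrophy on a shaker shows only that a strain can make what it needs when oxygen is available. Yeasts ordinarily use oxygen to make sterols, unsaturated fatty acids and certain vitamins. EMM supplies nicotinic acid, pantothenate and biotin, which covers the obvious vitamins, and S. japonicus makes hopanoids that can stand in for sterols. However, fatty acid desaturation still requires oxygen, and EMM contains no lipids. This species tolerates unusually saturated membranes, which reduces that concern, but it must also make every amino acid and dispose of the resulting surplus NADH. Its capacity for anaerobic life therefore does not establish sustained growth in this particular recipe.

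Timing makes that uncertainty costly. Reserves from the overnight cultures could support the first few divisions, with slowing or arrest appearing only later in the passage or in the final flasks. The result could be no harvest, or a fall in ribosomal proteins caused by nutrient limitation, with little of the borrowed week remaining.

Poor anaerobic growth in EMM is a credible risk, though far from certain, so the medium should be tested before committing. Run the full dilution sequence beforehand in sealed, oxygen-free bottles, comparing EMM with yeast extract medium containing Tween 80. If EMM sustains a steady doubling time through to the final OD of 0.5, keep the plan. Otherwise, use the richer medium for both arms, provided it passes the same test.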